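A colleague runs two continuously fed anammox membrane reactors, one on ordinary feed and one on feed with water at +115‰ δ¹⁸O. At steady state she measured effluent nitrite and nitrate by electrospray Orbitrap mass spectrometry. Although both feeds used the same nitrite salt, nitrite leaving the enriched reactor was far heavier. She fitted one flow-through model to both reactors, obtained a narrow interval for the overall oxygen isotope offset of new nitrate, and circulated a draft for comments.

The narrow interval does not establish that this offset is right. The heavy effluent nitrite shows substantial oxygen exchange with water within the residence time. Just as in bottles, labelling amplifies any error in the exchange term, and a shared fit buries it in the isotope effects. Her offset, E = ⅔δnitrite + ⅓δwater − δnew nitrate, is better constrained than its components but remains vulnerable.

I would ask for triplicate runs at about four levels, such as unlabelled, +25, +55 and +110‰, with each biomass batch represented at every level. She should keep the flow terms, represent exchange as k(δwater + εeq − δnitrite), and fix εeq at the abiotic equilibrium value. Each run then needs its own fit, with time courses after a feed change if steady state alone cannot constrain the parameters.

Pooling is justified only if no parameter, E included, trends with water δ¹⁸O. If one does, she should refit over a series of common k values and publish any remaining spread as model uncertainty. Little is known about how widespread such drift is, so her reactors need their own test.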